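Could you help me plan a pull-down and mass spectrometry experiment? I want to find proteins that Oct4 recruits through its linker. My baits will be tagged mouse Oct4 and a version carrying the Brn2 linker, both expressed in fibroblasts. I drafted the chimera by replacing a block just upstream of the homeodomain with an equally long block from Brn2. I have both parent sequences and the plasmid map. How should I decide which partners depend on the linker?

Check the bait first, because your partner list will reflect everything you changed. The homeodomain begins with a cluster of arginines and lysines whose length varies between paralogs. If Brn2's is longer, an equal-length exchange brings its first residue along with the linker. One extra arginine there may cripple a partly active protein.

1. Use a structural model to start the swap after the last equivalent residue of the POU-specific domain.
2. Mark each parent's whole basic cluster, ignoring formal domain boundaries.
3. Match the clusters at both ends, with a gap inside the shorter.
4. Stop the Brn2 segment before its cluster and resume at the first residue of Oct4's, even if the bait changes length.
5. Read both junctions, confirming that the cluster is exactly Oct4's.

If a residue's assignment is debatable, make baits with and without it. Run replicate pull-downs beside wild type and a tag-only control, matching bait expression. Shortlist partners depleted with both variants. This precaution rests on one paralog pair in reprogramming, so your comparison will show whether it matters for interactions.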